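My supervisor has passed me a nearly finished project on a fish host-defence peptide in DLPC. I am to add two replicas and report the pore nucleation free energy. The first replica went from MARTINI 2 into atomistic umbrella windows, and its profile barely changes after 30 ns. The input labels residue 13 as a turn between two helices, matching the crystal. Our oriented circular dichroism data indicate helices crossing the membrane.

The single turn at residue 13 stands out, given that our spectra indicate spanning helices. One unrestrained joint is enough to admit U-shaped peptides, which can take microseconds to open. Stability after 30 ns therefore proves little, and the cost could be overstated by tens of kJ/mol.

I will rebuild all three replicas with an unbroken helical assignment, leaving the atomistic peptides free to bend. This has not worked uniformly across labs, so I will compare U-shape counts in both preparations, before and after backmapping, and present the original as a sensitivity test.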